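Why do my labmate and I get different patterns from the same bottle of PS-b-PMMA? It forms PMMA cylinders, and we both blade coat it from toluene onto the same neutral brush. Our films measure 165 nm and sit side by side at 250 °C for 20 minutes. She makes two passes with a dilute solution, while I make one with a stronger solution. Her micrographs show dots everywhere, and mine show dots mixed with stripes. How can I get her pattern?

Try her two passes first. Equal thickness and heating need not give equal structures, because a second blade pass can leave the first coat standing, even in the same solvent. Her layers probably order as two thin films and then join. Once domains form, diffusion slows, so twenty minutes need not erase that history.

To check, measure her film after each pass and see whether the thicknesses roughly add. Then anneal one coat of about 80 nm. If that gives vertical cylinders, predict that two will register and fuse vertically.

Run both recipes together, quenching pieces below the glass transition after around 5, 60, 300 and 1200 seconds. A difference that lasts points to kinetic trapping. Since dots only describe the surface, infiltrate the PMMA with metal oxide, strip the polymer and look at broken edges. Fused layers may show no seam, so judge by orientation and continuity.

Separate early ordering is an inference, and layering does not always favor standing cylinders. Repeat the check whenever you change polymers.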